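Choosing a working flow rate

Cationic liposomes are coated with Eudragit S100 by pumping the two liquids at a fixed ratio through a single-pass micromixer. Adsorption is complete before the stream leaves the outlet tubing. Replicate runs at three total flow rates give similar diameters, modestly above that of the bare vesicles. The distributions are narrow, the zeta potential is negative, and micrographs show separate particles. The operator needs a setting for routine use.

The usual practice is to accept any rate once several agree, which can mislead when liposomes drip into a beaker of oppositely charged polymer. There, every slow rate may cause similar aggregation, probably because vesicles that have reversed charge bind fresh arrivals, so a quick injection must also be tested. Here, however, coating finishes within a continuous stream, and bare vesicles never enter a pool of coated ones. The agreement can be taken at face value. Choose the most convenient of the three flow rates and continue routine size checks.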